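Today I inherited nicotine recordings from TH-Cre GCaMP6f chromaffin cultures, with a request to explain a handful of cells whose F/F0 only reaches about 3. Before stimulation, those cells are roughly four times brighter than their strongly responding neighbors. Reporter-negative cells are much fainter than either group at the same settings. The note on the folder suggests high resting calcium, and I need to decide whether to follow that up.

I would suspect weak expression if these cells were barely visible, since TH-Cre labels unevenly and autofluorescence could then dominate F0. But my small responders are the brightest cells in the dish, so that explanation is out.

The folder's reading makes sense. Elevated resting calcium brightens GCaMP, raises F0 and leaves less room for a further rise. I will keep the ordinary F/F0 analysis, report these cells with their baselines, and test resting calcium by saturating the indicator with ionomycin. A higher F0/Fmax than their neighbors show would support it.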